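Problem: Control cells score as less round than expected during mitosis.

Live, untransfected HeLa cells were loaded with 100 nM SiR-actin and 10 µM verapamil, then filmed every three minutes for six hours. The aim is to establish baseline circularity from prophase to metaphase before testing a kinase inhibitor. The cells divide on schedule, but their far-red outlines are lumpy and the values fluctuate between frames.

Accepting this baseline could pass off stain-induced blebs as normal mitotic shape. SiR-actin stabilises filaments and can cause blebs and aggregates in HeLa cells at 100 nM over six hours. With verapamil, blebbing can begin within an hour, and division may still run on time.

Repeat with the weaker-binding SiR-XActin at 1 µM, added two hours before filming at 37°C. Omit verapamil and do not wash, since the signal rinses away. The effect on circularity has not been quantified, so compare stained and solvent-only cells in transmitted light over all eight hours.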